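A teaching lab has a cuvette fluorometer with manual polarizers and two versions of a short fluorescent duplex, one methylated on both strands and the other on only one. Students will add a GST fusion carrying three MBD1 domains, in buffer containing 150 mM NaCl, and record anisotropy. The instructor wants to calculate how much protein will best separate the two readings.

Anisotropy reports binding. With protein in excess at concentration P, each duplex has bound fraction P/(P + K), so the separation is proportional to

Δ = P/(P + Ktight) − P/(P + Kweak).

Setting the derivative to zero gives P = √(Kweak × Ktight). Substituting, with r = Kweak/Ktight, gives Δ = (√r − 1)/(√r + 1). Tenfold selectivity therefore yields about half the full span, while r near 1 yields almost nothing at any protein concentration.

That is the difficulty at 150 mM NaCl, where this fusion has essentially no methylation preference. Its extra domains probably strengthen nonspecific electrostatic binding. Salt suppresses that binding and raises r, but it also raises both constants, so more protein is needed.

Start at 400 mM NaCl and 1.5 µM protein, with 10–20 nM duplex. Competitor DNA is untested as a substitute. Since results differ among laboratories, titrate both duplexes to several micromolar protein across 150 to at least 400 mM salt. Choose a large r with the fully methylated duplex still approaching saturation, then calculate P.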